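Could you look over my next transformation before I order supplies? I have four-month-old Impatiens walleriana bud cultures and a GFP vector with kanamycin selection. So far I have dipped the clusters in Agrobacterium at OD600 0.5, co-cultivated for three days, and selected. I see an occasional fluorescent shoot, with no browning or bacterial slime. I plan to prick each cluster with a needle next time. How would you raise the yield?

Leave the needle aside for now. Clean, healthy clusters have room for more time with the bacteria, and this tissue generally needs six or seven days to transform well. Stray shoots are all I would expect from three.

Keep your inoculum density, dip for 30 minutes, and draw off the suspension. Arrange ten clusters per 100 mm dish on filter paper moistened with about 40 µL of inoculation medium, without agar. Resist wetting it further, because the scarcity of water is what holds the bacteria back, for as long as ten days.

Incubate for six days in darkness at 24°C, checking that the tissue neither shrivels nor turns slimy. Move it straight onto multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin, and allow five to eight weeks for shoots.

This schedule has not been widely confirmed. For your cultivar, compare three, five, six, seven and nine days, scoring GFP at one fixed time after inoculation. Adopt the shortest period giving nearly the best expression with healthy regeneration.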